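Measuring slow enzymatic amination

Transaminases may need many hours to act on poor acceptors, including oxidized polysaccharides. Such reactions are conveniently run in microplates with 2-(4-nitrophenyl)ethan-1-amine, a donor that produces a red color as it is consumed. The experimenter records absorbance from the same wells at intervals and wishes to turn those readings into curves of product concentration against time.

Concentrations calculated from a plate incubated upright carry errors of unknown size and direction, because the red substance forms an opaque suspension. It becomes quantifiable when gathered on an adhesive seal as a transparent layer.

Prepare 200 µL reactions containing acceptor, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Apply optically clear adhesive PCR film and record a baseline. Incubate inverted at 37 °C and 600 rpm, keeping liquid in contact with the adhesive. For each measurement, right the plate, read nine positions per well through the film at 440 nm, average them, and invert once more. One film must serve the entire run, as a replacement removes the deposit and lowers all subsequent values.

Product equals (blank-corrected absorbance − intercept) / slope, using a line fitted to identically handled pyruvate standards reacted to completion. The response is quantitative up to 1.0 mM.

Gelling polymers can hold precipitate back, so finish by reading the rinsed film and the liquid separately. Experience with different films and runs beyond 36 hours is lacking, so check leakage, linearity and the stability of standards when trying either.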